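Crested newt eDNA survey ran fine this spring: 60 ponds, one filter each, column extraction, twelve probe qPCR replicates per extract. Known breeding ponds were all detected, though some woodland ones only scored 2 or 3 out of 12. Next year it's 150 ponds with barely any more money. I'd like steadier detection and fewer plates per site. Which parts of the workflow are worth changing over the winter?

I'd put the effort into inhibitor removal and staged testing. Leaf litter releases humic substances that pass through columns, so those woodland scores may understate the DNA present.

This winter, spike your stored woodland extracts with a control template and compare them with water, running them neat, diluted 1:5 and after an inhibitor removal column. A delay of two cycles or more indicates inhibition. Try an inhibitor-tolerant environmental master mix or about 0.4 µg/µl BSA first, and reserve cleanup for extracts that still fail. Duplex an internal control from then on.

If there is no inhibition, collect more DNA. Pool about 20 subsamples around the margin at peak breeding, avoid sediment, and record the volume filtered. A prefilter or second filter helps where clogging limits you. Eluting in 50 to 100 µl also helps if you currently use more.

To save plates, run four replicates first, stop if at least two are positive, and run the other eight on everything else. Don't simply cut to six, since a pond scoring 2 in 12 would be missed about a third of the time. Replay this spring's results to estimate the saving, which depends on how many ponds are positive. A 384-well format saves more if you have access.

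If results support planning or licensing, check with the regulator first, as the approved protocol may fix both capture method and replication.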